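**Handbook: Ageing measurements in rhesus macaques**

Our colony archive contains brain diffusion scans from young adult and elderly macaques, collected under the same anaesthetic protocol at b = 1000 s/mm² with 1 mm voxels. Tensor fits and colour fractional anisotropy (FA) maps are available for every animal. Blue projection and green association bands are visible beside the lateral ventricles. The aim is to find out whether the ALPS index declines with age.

Regions chosen by colour alone could make a difference in wiring look like perivascular ageing. Left–right crossing fibres increase Dxx even where colour and FA appear normal.

1. **Map λ2/λ3, the middle eigenvalue over the smallest.** A second fibre direction tends to raise it.
2. **Blacken voxels above 1.8 on a duplicate colour map.** This key step exposes likely crossings. The cutoff rests on limited human evidence, so verify on pilot macaque scans that known crossings darken and coherent tracts survive, then lock it.
3. **Conceal ages and select the ventricle-body slice with the best-separated bands.** Blinding keeps expectations out of placement.
4. **Fit a small region inside each band bilaterally, avoiding blackened voxels and lesions.** Scale it to the anatomy, since macaque tracts are narrower than ours.
5. **Report (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) from these and independent unmasked placements.** A weakened age trend may implicate fibre architecture.
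6. **Avoid claims about glymphatic clearance.** The index is unvalidated, and masking overlooks shallow or sparse crossings while possibly removing true signal.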